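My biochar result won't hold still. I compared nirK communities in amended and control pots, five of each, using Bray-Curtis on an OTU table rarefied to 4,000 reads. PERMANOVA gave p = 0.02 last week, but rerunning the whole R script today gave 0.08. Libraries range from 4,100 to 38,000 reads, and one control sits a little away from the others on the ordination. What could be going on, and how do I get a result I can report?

Most likely your script draws a new random rarefaction each run, and with five pots per group, that can move a borderline result across 0.05. Permutation noise adds a little, but 999 permutations would rarely turn 0.02 into 0.08. To confirm, save one rarefied table and test it repeatedly, then compare several fresh rarefactions. If neither reproduces the swing, check whether the input, filtering or sample labels changed.

For a reportable result, call set.seed once at the top, then average the distances over many rarefactions using vegan's avgdist on the raw counts, with sample = 4000 and iterations = 1000. Run adonis2 on that matrix with 9,999 permutations. An unblocked five versus five design has only 126 distinct splits, so p cannot truly fall below about 0.008. If pots were blocked, permute within blocks.

Check dispersion with betadisper, since the odd control could be influencing the test. Look at its read count, dominant OTUs and lab notes, but keep it unless you find a technical fault. A run without it can be reported as a sensitivity check. If your OTUs came from abundance-based greedy clustering, which can lump distinct variants of a diverse gene and weaken a contrast, a second check is to recluster with mothur's OptiClust at 97%. It may make no difference for nirK, so report both results.

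Commit to these settings beforehand, and report R², p and the dispersion test alongside the ordination. If p lands near 0.05, describe the evidence for a biochar effect as suggestive. Firming it up would take more pots.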